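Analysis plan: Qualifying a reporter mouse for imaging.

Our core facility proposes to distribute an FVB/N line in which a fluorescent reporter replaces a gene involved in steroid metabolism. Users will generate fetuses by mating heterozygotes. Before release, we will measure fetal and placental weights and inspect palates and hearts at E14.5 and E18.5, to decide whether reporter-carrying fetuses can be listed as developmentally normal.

Rationale. Agreement among siblings will not be sufficient, since they could share an abnormality. In a C57BL/6J Dio3 line, intercrossing yields similarly low weights in every genotype around E14.5, along with palate and heart defects in some wild types. That finding may or may not carry over to this gene and strain, so we will adopt the corresponding controls and check.

Groups. Each collection will include simultaneous wild-type × wild-type matings from our colony, with breeder age and parity matched. Their fetuses will form one group, and the three intercross genotypes will form three more. Wild types will remain divided by parentage.

Comparisons. Separately for each age, we will test genotype within litters and test cross using litter means. Malformations will be tallied in all four groups and plotted against weight. Any discrepancy between the wild-type groups will be retested with closely timed matings, using the carriers' wild-type siblings as control parents.

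Decision rule. Carriers will be listed as normal only if they agree with both references within preset margins. If the references persistently disagree, both will appear on the line's data sheet.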